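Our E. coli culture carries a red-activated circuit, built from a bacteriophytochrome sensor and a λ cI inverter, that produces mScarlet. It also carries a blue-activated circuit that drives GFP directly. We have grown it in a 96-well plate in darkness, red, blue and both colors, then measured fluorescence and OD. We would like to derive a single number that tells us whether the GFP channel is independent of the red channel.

The inverter makes most cI when mScarlet is off, so blue-only wells are not an undisturbed baseline. Write background-corrected GFP per OD as G × s without red and G × b with red, where G is unhindered expression, s the fraction surviving cI-associated suppression, and b the fraction surviving mScarlet burden. Dividing both-color by blue-only readings gives R = b/s. Burden alone predicts R below one, whereas dominant suppression gives R above one. A value near one may reflect cancellation. Evidence for suppression is limited, so repeat without the inverter, which is implicated if the red dependence disappears.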